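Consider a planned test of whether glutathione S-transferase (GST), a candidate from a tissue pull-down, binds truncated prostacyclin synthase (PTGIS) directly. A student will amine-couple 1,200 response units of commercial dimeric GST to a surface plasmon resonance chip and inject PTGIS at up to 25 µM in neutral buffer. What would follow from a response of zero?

Zero would not justify rejection, because chip-bound commercial GST binds truncated PTGIS only after a brief pH pulse halves its signal.

Signal is proportional to mass. If an assembly of n equal subunits is tethered through one and the others leave, then R(after) = R(before)/n. Here, 1,200 should become 600. Doubly tethered dimers cannot lose a subunit, so try light coupling.

Pulse GST alongside an unrelated dimer. A tentative recipe is 10 mM glycine, pH 3, for 30–60 seconds. Restore buffer and check for halving, adjusting until you get it. Then inject 0.1–1 µM PTGIS and, separately, a matched unrelated protein. Only PTGIS on GST should gain concentration-dependent binding.

A student asks, "Why does the acid work, and would the reason change what I do?"

It probably exposes a site between the subunits, but it could instead leave partly unfolded, sticky protein. You run the same steps either way, though only the first explanation gives a real partner. So test a folded monomeric mutant without pulsing, and accept the interaction if that binds specifically.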